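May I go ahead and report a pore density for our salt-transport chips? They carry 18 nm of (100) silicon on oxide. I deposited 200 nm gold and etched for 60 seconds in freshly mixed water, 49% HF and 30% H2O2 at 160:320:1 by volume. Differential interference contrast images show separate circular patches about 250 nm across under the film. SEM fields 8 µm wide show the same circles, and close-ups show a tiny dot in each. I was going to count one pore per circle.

Count the circles and divide by the imaged area, just as you intended. Each circle is an undercut, formed where HF passed through an opening and dissolved the oxide around it.

That reading would be unsafe if the gold had traveled sideways and cut slits. This happens on ultrathin silicon over oxide at around 0.15 M peroxide, even when HF is in great excess. Your mixture, however, dilutes the roughly 9.8 M peroxide stock 481-fold, giving about 20 mM in 19 M HF. You are already at the low oxidant level that favors round pores. Your images agree, because a long slit would produce an elongated undercut. There is no reason to alter the bath or remake the chips.

Choose fields spread across each chip, treat circles on the field edges consistently, and report the mean density with its variation between fields. The 250 nm width describes the cavity in the oxide. If you also need the diameter of the silicon opening, measure it by TEM, and expect roughly 4–5 nm.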